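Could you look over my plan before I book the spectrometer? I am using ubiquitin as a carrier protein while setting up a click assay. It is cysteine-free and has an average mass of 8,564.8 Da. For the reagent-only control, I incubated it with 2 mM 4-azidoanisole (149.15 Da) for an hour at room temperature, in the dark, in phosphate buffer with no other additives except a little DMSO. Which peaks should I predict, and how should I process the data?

Predict unmodified ubiquitin at 8,564.8 Da.

An aryl azide control does need more thought when the protein carries a reactive free thiol. At millimolar concentration, the azide can modify that thiol within an hour without copper or alkyne, giving a sulfenamide at the azide mass minus 28.01 Da, along with a sulfur-loss peak at −32.06 Da. Your protein has no cysteine, so that reaction has nowhere to start. You also kept the tube dark, which avoids photoactivating the azide. The routine workflow is right:

1. Desalt the sample to remove phosphate and excess reagent, keeping it shielded from light.
2. Acquire it alongside ubiquitin given the same amount of DMSO, using identical settings.
3. Deconvolute over your normal window and confirm that the main peaks agree within the instrument's tolerance.
4. Read minor peaks in the ordinary way, such as +22 Da for sodium or +16 Da for oxidation, and compare them with the DMSO sample.

You do not need extra product entries or a thiol-blocked control. If the two spectra match, go on to the assay.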